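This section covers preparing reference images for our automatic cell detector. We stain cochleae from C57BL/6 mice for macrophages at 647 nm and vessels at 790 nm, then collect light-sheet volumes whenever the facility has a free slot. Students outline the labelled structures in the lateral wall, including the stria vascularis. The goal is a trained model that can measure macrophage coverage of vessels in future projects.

1. Clear in ethyl cinnamate when slots are unpredictable. Immerse ethanol-dehydrated ears at least overnight and keep them dark at room temperature, where they remain stable for several weeks. Verify that strial cells show through the remaining pigment.
2. Reserve dibenzyl ether for small batches with a confirmed slot inside a week. Once storage passes one to two weeks, false strial fluorescence emerges at 647 nm and most reliably at 790 nm. It can overwhelm true staining, so dye shelf life is no guide.
3. Incubate without shaking or rocking, or the reference anatomy may include a ruptured organ of Corti.
4. Admit volumes for annotation by solvent history. Choosing the most transparent favours old specimens, whose pigment fades as background grows. Students may then outline false signal, and the model will learn it. Subtracting neighbouring background does not prevent this.
5. Before training, chart secondary-only controls by region, channel and storage duration, and exclude durations at which the stria brightens. This check is necessary because the limits are rough and unconfirmed across strains.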